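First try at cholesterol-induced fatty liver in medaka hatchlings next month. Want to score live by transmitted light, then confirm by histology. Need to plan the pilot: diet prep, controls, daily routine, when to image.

I'll start with 4% w/w cholesterol against plain food for two weeks, borrowing the zebrafish dose and letting the pilot establish medaka timing. For the diet, I'll dissolve 40 mg cholesterol in diethyl ether, mix with 960 mg fry powder, dry overnight in the fume hood, regrind and store aliquots at -20°C. Control food gets ether alone.

Each diet needs three tanks of 20 hatchlings, about a litre each, at 26°C with 14 hours of light. From the day after hatching, I'll feed equal rations two or three times daily, weekends included, then siphon, change half the water and log deaths each day. Checking for full guts matters, since hungry controls can develop fatty livers too.

I'll image a few spare fish at baseline, then five per tank on days 7 and 14, before morning feeding. They go left side up under buffered tricaine (about 200 mg/L), with fixed manual exposure, for blind scoring of liver darkness and length. Peritoneal pigment can hide the liver, so I should check my strain now and get a low-pigment line if needed.

Imaged fish get euthanised and fixed individually in 4% PFA to match scores to histology. Oil Red O needs cryosections, because paraffin processing removes fat. If day 14 shows little, I'll image a few from each diet after 48 hours unfed, which darkens livers more consistently in cholesterol-fed zebrafish larvae. That may not hold in medaka, so I'll check histology and that fasted controls stay clear. The remaining fish continue to day 21 or 28.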